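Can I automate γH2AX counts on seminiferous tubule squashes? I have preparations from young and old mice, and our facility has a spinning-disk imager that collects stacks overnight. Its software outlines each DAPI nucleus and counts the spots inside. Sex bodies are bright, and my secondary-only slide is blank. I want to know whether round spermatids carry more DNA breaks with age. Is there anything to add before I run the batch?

**Best answer:** Add peanut agglutinin in a well-separated channel. Anti-γH2AX may cross-react with the acrosome, which hugs the nucleus and could inflate your counts. This is unconfirmed, and labs disagree about seeing such signal in round spermatids, so inspect single planes from normal mice, stage by stage. Where γH2AX follows the lectin, subtract the acrosome mask, dilated by your measured blur, from the DAPI outline. Elsewhere, count whole nuclei. Neither a blank secondary-only slide nor bright sex bodies can exclude cross-reactivity. If you include elongating spermatids, match steps, because they carry genuine γH2AX.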